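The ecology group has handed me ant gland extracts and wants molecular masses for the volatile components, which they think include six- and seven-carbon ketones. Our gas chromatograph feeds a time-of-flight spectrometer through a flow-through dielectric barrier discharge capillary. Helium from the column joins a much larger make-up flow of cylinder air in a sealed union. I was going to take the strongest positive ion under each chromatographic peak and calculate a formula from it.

What will actually donate the proton here? The column separates any water from my analytes, and the make-up gas supplies almost none. I might guess that NO⁺ would take over and form adducts, but the leading reagent can instead be m/z 29, most likely N₂H⁺. Using PA(ketone) − PA(N₂), where PA is proton affinity, I get over 300 kJ/mol, more than twice what hydronium delivers. My strongest ion could then be C₂H₅O⁺ at 45, and I would report a heptanone as acetaldehyde with excellent mass accuracy.

So the masses must come from humidified runs. I will route make-up air through pure water until it forms about three quarters of the total flow, give it a minimum of eight minutes, and look for the cluster at 37. Then I will assign MH⁺ and its hydrate.

A second, dry injection at unchanged settings may help distinguish isomers, though the signal could drop tenfold or more. It needs its own reference spectra. The evidence does not cover this coupling, so a known heptanone goes through both modes first.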